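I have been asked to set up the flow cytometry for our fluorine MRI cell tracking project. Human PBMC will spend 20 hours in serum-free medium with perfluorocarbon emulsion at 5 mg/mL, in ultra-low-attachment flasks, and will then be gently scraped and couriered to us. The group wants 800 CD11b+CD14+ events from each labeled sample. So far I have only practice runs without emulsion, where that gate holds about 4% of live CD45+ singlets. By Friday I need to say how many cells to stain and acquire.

My first thought is 800 / 0.04, or 20,000 live events. But that assumes labeling leaves the mixture unchanged, and a night in this emulsion can shrink the measured monocyte fraction roughly tenfold or more. Even a fourfold cushion would leave me short.

I first need to confirm that the 4% comes from cells cultured, scraped and transported exactly as the labeled ones will be. If so, multiplying by 0.06–0.12 predicts just 0.24–0.48% after labeling.

For acquisition I will use the slightly more cautious factor of 0.05:

Live events = target / (baseline × 0.05) = 800 / (0.04 × 0.05) = 400,000.

Assuming 80% viability and that half the cells make it through staining and gating, I must stain 400,000 / (0.8 × 0.5), or one million cells. I will have the cytometer stop at 800 monocytes.

The evidence behind that factor is thin, so I will pilot labeled and unlabeled flasks from several donors, courier trip included. Then I will replace 0.05 with a number just under my lowest labeled-to-unlabeled frequency ratio. I won't use it for lymphocytes, total CD11b+ cells or CD11b+CD16+ cells.

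Monocyte recovery also needs its own line on our quality sheet, because viability, label uptake and T cell stimulation can all look fine. The cells might stick even to these flasks, or they might internalize CD14. Neither explanation is settled. I will compare absolute yields, look at the scraped flasks, and stain whatever an extra cold EDTA rinse releases. Adding CD64 and HLA-DR will let me find monocytes without CD14. Monocytes on the plastic would point to adherence, while normal numbers with dim CD14 would point to marker loss.

I cannot promise that rinsing will solve anything, since no harvesting fix is validated. If cells really are missing, I must tell the group that a longer run gives a more precise count of a possibly unrepresentative remnant.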